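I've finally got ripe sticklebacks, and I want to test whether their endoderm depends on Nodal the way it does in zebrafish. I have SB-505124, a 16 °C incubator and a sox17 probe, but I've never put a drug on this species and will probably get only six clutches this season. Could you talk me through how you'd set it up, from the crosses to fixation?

I'd use the first clutch to find the dose and timing, four as replicates, and keep one spare. Strip each female into a damp dish and fertilize with macerated testes, using a different male each time. Add medium after a few minutes, separate the eggs once hardened, and keep those cleaving at about three hours.

For the pilot, try 15, 30 and 50 µM SB-505124 against a vehicle control, all at 0.5% DMSO, with about fifteen eggs in 5 mL. Start about twenty hours after fertilization, when 15 µM should suffice. Also start a 15 µM group and a control at early cleavage, scoring survival and defects separately. Medaka dosed before the blastula stage can disintegrate, though sticklebacks may not. Leave chorions on and keep them dark at 16 °C, renewing solutions daily. Split later clutches between vehicle and the lowest effective dose, at a start they survive well.

Fix when controls reach about 50% and 75% epiboly. Start checking from about twenty hours after fertilization, and go by stage, adding a later treated sample to exclude simple delay. Use 4% paraformaldehyde overnight at 4 °C, dechorionate with forceps and store in methanol at minus 20 °C. Let a few siblings develop eyes, since cyclopia shows independently that the drug worked.

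Stain the pilot before committing more clutches if you can, because it also tests your probe. Nodal dependence should show as fewer or no sox17 cells. If both staining and eyes look normal, try 100 µM with matched DMSO, or pierce the chorions, before trusting the negative.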